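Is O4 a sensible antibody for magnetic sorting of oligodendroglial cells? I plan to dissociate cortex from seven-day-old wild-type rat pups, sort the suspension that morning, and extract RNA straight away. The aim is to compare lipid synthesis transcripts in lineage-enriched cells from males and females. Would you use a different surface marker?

O4 is a standard choice for this. It misleads when Sox10 is forced on in adult rat adipose stromal cells, which then stain without fully converting. Your cells come directly from normal developing brain and carry no reprogramming transgene, so O4 has its usual meaning, marking late progenitors and oligodendrocytes. Demanding myelin-associated glycoprotein as well would exclude real precursors, since those from rat neural tissue can be O4-positive while barely expressing Mag. Go ahead with the O4 beads and your routine viability and purity checks.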